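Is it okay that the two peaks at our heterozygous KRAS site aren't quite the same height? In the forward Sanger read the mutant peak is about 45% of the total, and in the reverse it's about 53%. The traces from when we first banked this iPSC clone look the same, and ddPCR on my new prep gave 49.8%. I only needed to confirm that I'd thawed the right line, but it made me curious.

Yes, that's entirely normal. Readings of 45% and 53% are just what a heterozygous site looks like by Sanger, and your ddPCR result of 49.8% confirms that the two alleles are present in equal amounts.

The peaks differ because Sanger sequencing is only roughly quantitative. Each peak comes from fragments that ended at that position with a dye-labeled terminator, and the polymerase incorporates those terminators with slightly different efficiencies depending on the base and the sequence just before it. The four dyes also differ in signal strength, which the software only partly evens out. You can see the same effect in the neighboring homozygous peaks, which vary in height even though they all represent the same amount of template.

In the reverse read, you're detecting the complementary bases in a different sequence context, so the bias changes and can favor the other allele. It is also quite reproducible for a given primer and chemistry, which is why the traces from banking look the same. A real imbalance, such as substantial mixing with wild-type cells, would tend to pull the mutant peak the same way in both reads and would shift the ddPCR result too. Because ddPCR counts positive droplets, modest differences in brightness hardly affect it, making it the number to quote if you ever need an allele fraction.

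Your thaw has the expected KRAS genotype and matches the banked clone, so you can go ahead with your experiments.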